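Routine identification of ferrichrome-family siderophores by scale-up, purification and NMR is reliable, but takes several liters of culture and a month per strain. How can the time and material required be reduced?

Switch to LC-MS/MS of small cultures, and reserve NMR for compounds that appear new. A few milliliters usually suffices, and a batch of strains takes about a week, mostly growth time.

Grow 5 to 20 mL in low-iron medium in plastic or acid-washed glass. Extract the mycelium with methanol too, since ferricrocin and ferrichrome are often intracellular. Add ferric chloride to the supernatant and water-diluted extract until the color stops deepening, centrifuge, capture on a C18 or polymeric cartridge, and elute with methanol.

Run a C18 gradient of roughly 5 to 50% acetonitrile with 0.1% formic acid over 20 minutes. Ferric complexes stand out by their absorbance near 425 nm and an iron-54 peak two mass units below the main ion, at about 6% intensity. Protonated ferric ferrichrome, ferricrocin and ferrichrysin appear near m/z 741, 771 and 801. Keep some extract without added iron, because free ligands often fragment more informatively.

Confirm identities by matching accurate mass, retention and fragments to standards, for which your previously purified compounds are ideal. The anhydromevalonyl isomers ferrirubin (trans) and ferrirhodin (cis) fragment alike as iron complexes, so use their protonated free ligands. Trans readily loses hydroxyornithine (130.074 Da, distinct from acyl plus water at 130.063), while cis mainly sheds successive acyl groups (112.052 Da). Use chromatographic separation and co-injection for intermediate patterns and other isomers.

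Without a mass spectrometer, diode-array HPLC against those standards handles familiar compounds well. For large collections, screen first with a microplate CAS assay, then scale up only one producer of each unmatched peak.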